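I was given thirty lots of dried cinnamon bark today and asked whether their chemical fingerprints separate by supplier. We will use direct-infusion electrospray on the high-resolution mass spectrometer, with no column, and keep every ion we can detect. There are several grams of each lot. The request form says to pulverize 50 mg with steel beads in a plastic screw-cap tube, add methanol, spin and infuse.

If I simply followed the form, I could report leached plastic as cinnamon chemistry and call real compounds absent. The beads will scuff the tubes, however good their grade, and methanol will pull contaminants from the scuffs. Without a column, everything competes for charge at once. I could filter out the extra ions afterward, but suppressed ones would stay lost.

So I'll mill the thoroughly dried bark, pour the powder without its beads into a fresh, tared tube, and weigh it before any methanol goes in. Whatever clings to the wall stays there, since scraping or rinsing would bring plastic along. Each intensity gets divided by the mass I recovered, rather than the nominal 50 mg.

My blanks need milling and a pretend transfer too, and I'll keep only ions reaching three times their blank level.

I have little evidence on how much this helps with bark. I'll first compare ion counts and summed signal in blanks with and without the tube change, then watch the cinnamon spectra for polymer ladders from stray debris.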